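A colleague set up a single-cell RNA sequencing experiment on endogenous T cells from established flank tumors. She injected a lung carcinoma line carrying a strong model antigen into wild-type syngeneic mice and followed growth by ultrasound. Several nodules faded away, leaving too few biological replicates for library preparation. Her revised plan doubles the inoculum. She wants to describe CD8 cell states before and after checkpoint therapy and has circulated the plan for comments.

Nodules fade like this when a strong antigen provokes CD8 cells before the graft is secure. Doubling the inoculum leaves that response in place.

I recommend one 200 µg intraperitoneal dose of a CD8-depleting antibody when she implants 2.5–5 million cells. Every recipient may then develop a tumor. Although she intends to sequence CD8 cells, their absence is temporary. About three weeks later they should be numerous in the tumor and positive for exhaustion markers, probably driven by continuing antigen exposure.

She should document their loss within days and their return weekly, using a blood stain the depleting antibody cannot mask, and sort only after recovery. The approach rests on little evidence, so she should compare take, growth and infiltration with isotype-treated mice. She also cannot assume an unchanged clonotype repertoire.

Her checkpoint arms require undepleted counterparts on the same therapy, with tumor-specific CD8 cells stained for CD103 in both. Transient blockade at implantation can abolish later cures by anti-CTLA4 with radiation, though that regimen is untested when begun three weeks after anti-CD8.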